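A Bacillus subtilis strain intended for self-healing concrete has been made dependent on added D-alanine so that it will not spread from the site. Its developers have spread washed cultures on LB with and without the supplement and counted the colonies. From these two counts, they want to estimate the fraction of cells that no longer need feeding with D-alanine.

Plate N viable cells, of which a fraction f are escapees, each forming a colony with probability s. The expected count is C = Nfs, so C/N estimates fs. D-alanine builds the wall, and weak-walled escapees probably burst on LB, lowering s. Replicates share that loss, and strain ratios are distorted whenever s differs between strains.

Therefore, also plate the same cultures on brain-heart infusion agar containing 100 g/L sucrose and 5 mM magnesium sulfate, calculate C/N for each medium, and use the higher value. The roughly tenfold gap in E. coli may not transfer, so measure it in Bacillus.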